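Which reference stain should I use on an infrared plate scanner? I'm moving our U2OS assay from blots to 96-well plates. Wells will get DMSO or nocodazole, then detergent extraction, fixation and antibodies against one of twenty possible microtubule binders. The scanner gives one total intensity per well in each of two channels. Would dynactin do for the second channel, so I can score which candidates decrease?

No, put a histone in that channel. When U2OS cells are extracted after nocodazole, they retain less tubulin but more dynactin, dynein, BICD2 and LIS1. Your scanner sums whatever remains in the well, just as a blot lane does. Dividing by a reference that increases will turn unchanged proteins into apparent hits. None of those four can be your positive control for loss, either.

Start near 6 µM nocodazole for an hour, and reserve wells to confirm that tubulin and EML4 or MAP4 decrease against DMSO. If they don't, adjust the dose and check the extraction.

Scoring only decreases will also miss binders that move to another detergent-resistant structure. The dynein subunit DYNC1LI1 goes to the nuclear envelope and stays through extraction. That probably accounts for the increase, although a well total cannot tell you where the signal is.

So prepare a companion plate for microscopy, with each treatment both extracted and unextracted. Call a candidate associated when it decreases with tubulin and traces microtubules, and send the flat or rising ones to the microscope before crossing them off.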